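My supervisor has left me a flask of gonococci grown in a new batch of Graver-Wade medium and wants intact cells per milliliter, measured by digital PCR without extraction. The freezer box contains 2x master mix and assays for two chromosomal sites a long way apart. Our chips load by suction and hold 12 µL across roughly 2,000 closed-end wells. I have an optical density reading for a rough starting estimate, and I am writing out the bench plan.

Most people would spike the culture into finished PCR mix and rush it onto the chip, and that was my instinct too. But gonococci are fragile in alkaline solutions, PCR reagents included. Any cell that bursts on the way sheds fragments into different wells, so I would tend to lose a cell and gain apparent free DNA. Rushing just trims the time available for that. What I really need is for the bursting to happen inside a well, where both sites remain together. So the cells go in ahead of the mix.

I will start with a practice chip to make sure a second liquid enters without flushing out the first. Failing that, I need different chips or a hold-time series showing that brief premixing is acceptable.

Using the optical density, I will dilute into fresh medium to about 100 CFU per µL, aiming for around one cell in ten wells. My reagent tube gets 5 µL of the 2x mix, both assays, and water to 8 µL. I load 2.5 µL of cells on their own. Only when they are in do I load the reagents, chasing them directly with oil. Cycling starts with 95°C for 10 minutes.

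Unrelated fragments sometimes land together, so I cannot simply tally doubles. I will take the fractions of wells negative for the first site (qA), the second (qB), and both (q0), and use ln[q0/(qA × qB)] as cells per well. That value times the well count times my dilution factor, over the milliliters of suspension in those wells, is the number to report.

I want three checks. Plated serial dilutions should broadly agree with the chip. Supernatant spun for 15 minutes at 1,000 × g should have few doubles and match the suspension's singles, with extra singles in the suspension warning me of lysis beyond ordinary autolysis. Lastly, I will premix one aliquot, because I have no firm figure for how much that shortcut loses.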